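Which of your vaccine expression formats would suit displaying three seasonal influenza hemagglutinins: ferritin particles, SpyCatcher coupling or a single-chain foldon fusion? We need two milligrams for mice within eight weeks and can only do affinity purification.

Of those three, I'd choose SpyCatcher coupling. You can make and check each HA separately, and if coupling disappoints, you still have three soluble trimers to mix and inject on schedule.

1. In weeks one and two, order each ectodomain with a C-terminal foldon, SpyTag and His tag. Obtain purified, low-endotoxin SpyCatcher-mi3 or a similar particle now, since making clean scaffold is the hardest part with affinity alone.
2. In week three, test expression in 30 mL Expi293 cultures. Yields vary considerably by strain, so let the weakest set your scale.
3. In weeks four and five, grow roughly 0.5 liter of each, aiming for at least 1.5 mg per HA to cover losses. Purify on nickel and remove the imidazole the same day.
4. In week six, try small overnight couplings at 4 °C with about 0.5, 0.75 and 1 HA protomer per SpyCatcher. Choose the highest loading that stays soluble and leaves little free HA on a gel, since you can't remove the excess by size exclusion. Couple each HA separately and then mix, which keeps the doses defined.
5. In week seven, scale up and check binding to conformation-dependent antibodies, endotoxin and, if you can borrow an instrument, particle size by light scattering. Freeze and thaw one aliquot before freezing the batch. That leaves a week spare.

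Ferritin is the better choice if you already have constructs that express well for these strains. It avoids coupling, but yields are less predictable, and purification usually relies on lectin or ion exchange followed by size exclusion.

I'd avoid the single-chain fusion unless having one molecule is the point of the study. Three linked HAs can work well as mRNA, but purified yield and assembly are uncertain, and affinity resin collects any aggregates along with the good protein. If you do make it, use the order B, H3, H1, joined by foldons with glycine-rich linkers, since an antigen ahead of B can weaken the B response. Check HAI for all three strains against a group given mixed trimers.

If you can't secure scaffold by week four, go with the mixed trimers in squalene adjuvant, at about 1 to 3 micrograms of each per dose.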